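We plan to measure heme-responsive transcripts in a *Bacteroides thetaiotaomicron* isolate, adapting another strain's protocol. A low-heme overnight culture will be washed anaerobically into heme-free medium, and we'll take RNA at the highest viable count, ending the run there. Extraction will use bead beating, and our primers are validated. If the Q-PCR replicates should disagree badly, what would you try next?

I'd look first at the borrowed preparation, which rations the cells before their real challenge. The route by which a culture reaches a condition can govern what it does there. Yeast raised on ethanol drive the ADH2 promoter strongly, but those arriving at ethanol after using up glucose in minimal medium do so weakly, possibly because protein synthesis is limited.

Your route is the overnight culture. If it leaves this isolate with too little in hand, you could waste weeks on extraction methods, or dismiss a real response as noise.

In sensitive *Haemophilus influenzae*, RNA can be unusable for Q-PCR at peak counts although only a modest decline follows, probably because heme reserves give way before viability. Seeding at about 2 µg/ml heme corrects this. Neither the fault nor that dose can be assumed for your organism, so test it.

Split one stock among your present overnight heme level and several richer ones, then starve them side by side. Keep counting well past the harvest, and compare total RNA and target yields across independent cultures. Regard any repeatable decline as grounds to doubt the peak sample too. If the preculture is responsible, enrichment should steady both counts and RNA. Use the least heme that does so while preserving induction.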